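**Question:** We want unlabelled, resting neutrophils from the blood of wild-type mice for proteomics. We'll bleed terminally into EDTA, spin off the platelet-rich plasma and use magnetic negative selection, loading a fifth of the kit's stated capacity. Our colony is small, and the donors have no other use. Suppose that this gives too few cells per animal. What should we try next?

**Best answer:** Most people would suspect an overloaded kit, but you are far below its capacity.

Think instead about the assumption that everything you want stays on one side of a separation. A cleanup sorts by physical behaviour, so any target that behaves like the contaminant shares its fate. Lipid chemists meet this when they wash fat out of an extract with hexane: ceramides, which they meant to keep, partly go with it.

In mouse blood, neutrophils often carry bound platelets, which your spin won't detach. These lower recovery, probably because selection discards the aggregates. You might then blame a shortage of circulating cells and reach for a mobilizing drug such as AMD3100, which would change the population you analyse and leave the loss untouched.

I'd try removing platelets in the donor. Get ethics approval, then inject anti-GPIbα at roughly 2 µg/g intravenously, between several hours and a day before collection. Handle the mice gently, since they bleed easily, and use CD41 to verify that over 90% of platelets are gone. Against isotype-treated controls, compare purified neutrophils divided by starting neutrophils, which separates reduced loss from a raised blood count. Limited evidence suggests two to three times the yield. No downstream effect has been reported, but compare CD62L, CD11b and pilot proteomes before switching.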